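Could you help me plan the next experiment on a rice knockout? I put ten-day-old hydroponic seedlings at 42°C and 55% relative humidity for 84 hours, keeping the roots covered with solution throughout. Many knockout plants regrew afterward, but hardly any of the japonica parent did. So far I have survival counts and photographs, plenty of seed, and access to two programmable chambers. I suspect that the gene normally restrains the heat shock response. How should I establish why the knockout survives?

Survival after days of severe heat partly records how well a shoot holds water, even when its roots are submerged. Leaves can transpire faster than roots supply them, so a knockout that simply loses less water could give your result. Varying the humidity is the most informative next move.

1. Work out the drying demand. Vapor pressure deficit in kPa equals 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. Your treatment gives 3.7 kPa, over twice the value at 28°C and the same humidity.

2. Heat both genotypes at 55% and at nearly 100% humidity, replenishing the solution daily. Expect the humid chamber to leave more survivors despite reduced evaporative cooling.

3. Try three and four days first, since groups that all live or all die conceal differences. Then do three independent runs of about 50 seedlings per group, alternating chambers, and count survivors after ten days of recovery.

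4. Sample leaves from the start through at least 36 hours, because the genotypes may take a day to diverge. Weigh them fresh, after overnight soaking for turgid weight, and after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry). Measure stomatal conductance and density as well.

5. Record leaf and solution temperatures. If plants at 55% are no hotter, yet dry out and die more often, dehydration probably outweighs cooling.

6. Subtract parent survival from knockout survival at each humidity. A smaller advantage in humid air points to water retention. An advantage that remains makes your heat shock idea worth pursuing, so collect tissue within the first half hour of heating to check for faster heat shock protein induction.

This expectation rests on limited japonica material without leaf temperature records. Let your own runs establish how large the effect is.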